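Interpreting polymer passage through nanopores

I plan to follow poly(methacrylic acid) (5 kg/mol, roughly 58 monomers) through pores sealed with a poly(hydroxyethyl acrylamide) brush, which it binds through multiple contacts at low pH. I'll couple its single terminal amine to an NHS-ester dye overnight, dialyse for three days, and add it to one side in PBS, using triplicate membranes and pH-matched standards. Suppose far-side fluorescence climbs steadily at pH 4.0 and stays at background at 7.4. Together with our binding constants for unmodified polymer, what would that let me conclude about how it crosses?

The label sits at one end of a chain of roughly 58 monomers, leaving the carboxyl groups that bind the brush intact. It might shift affinity slightly, but one dye is unlikely to rival so many cooperative contacts, so your constants for unmodified PMAA remain a reasonable guide. The background signal at pH 7.4 also argues against free dye or leaky membranes.

You could conclude that passage is pH-gated and, given the binding data, very probably mediated by reversible binding. Protonated PMAA partitions into the brush, moves through and leaves on the far side, whereas ionized PMAA is excluded. Continual exchange of individual contacts plausibly explains that mobility, although flux alone doesn't resolve the molecular steps.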